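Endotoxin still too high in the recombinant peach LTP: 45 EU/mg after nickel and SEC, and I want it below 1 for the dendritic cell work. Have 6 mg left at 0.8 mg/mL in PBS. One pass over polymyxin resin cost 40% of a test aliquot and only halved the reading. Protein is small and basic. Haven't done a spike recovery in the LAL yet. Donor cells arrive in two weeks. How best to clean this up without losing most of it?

I'd use anion exchange in flow-through mode. Your basic LTP should pass through a Q membrane while the endotoxin binds.

1. Run the spike recovery first, at two or three dilutions, looking for 50 to 200%. If the protein came from yeast, add a glucan blocker or use recombinant factor C, since glucans can give false LAL positives.

2. Dialyse 0.5 mg into endotoxin-free 20 mM HEPES, 50 mM NaCl, pH 7.5, using a 3.5 kDa membrane.

3. Sanitise a small, compatible Q membrane with 0.5 M NaOH, then rinse and equilibrate. Load slowly and chase with buffer to recover the remaining protein.

4. Measure protein and endotoxin. If recovery exceeds about 80%, process the rest in two batches, repeating the pass if needed, then restore the salt and sterile filter.

If endotoxin stays high, it is probably bound to the protein, so try 100 to 150 mM NaCl to loosen it. The fallback is two or three rounds of 1% Triton X-114: 30 minutes on ice, 10 minutes at 37 °C, then spin warm and keep the upper phase. Follow with detergent removal, because LTPs can carry Triton into your cultures.

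Aim to finish this week. At 10 µg/mL, even 1 EU/mg gives 0.01 EU/mL, so include a matching LPS control and a processed buffer blank with the cells.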